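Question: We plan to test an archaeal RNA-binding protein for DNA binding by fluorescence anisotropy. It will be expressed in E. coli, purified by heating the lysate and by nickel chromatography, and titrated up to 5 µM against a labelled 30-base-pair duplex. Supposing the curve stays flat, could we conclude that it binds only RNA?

Best answer: Consider what else your purification might enrich. Substances that travel with a sample can block the following reaction, and the failure then looks like biology. When sugar chains are isolated by charge, for example, nucleic acids come along and inhibit the enzyme meant to trim them, so searches for the expected products miss them.

Your protein could arrive loaded with bacterial RNA, leaving little free to bind the duplex. A flat curve would then hide a real activity. In gel shifts, such RNA can mask DNA binding even after SDS boiling, gel purification and electro-elution, probably by occupying the binding site. The evidence is narrow, so for your protein and instrument this is something to check.

Digest one portion with RNases A and T1 for 30 minutes at 37°C and titrate it beside a mock-treated portion. If RNA is interfering, digestion should increase binding. Measure duplex with RNase alone too, since RNase A binds DNA. Confirm solubility, no RNA on a gel, and an A260/280 around 0.5–0.7 after removing fragments. If RNA remains or the protein precipitates, try anion exchange or on-column urea washes with refolding before interpreting a flat curve.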